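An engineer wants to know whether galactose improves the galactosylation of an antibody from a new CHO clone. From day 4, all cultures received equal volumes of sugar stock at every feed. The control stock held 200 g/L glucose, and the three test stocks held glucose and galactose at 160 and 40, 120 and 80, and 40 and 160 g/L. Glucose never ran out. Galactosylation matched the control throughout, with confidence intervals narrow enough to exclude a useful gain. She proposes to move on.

A feed delivering mass T of galactose and mass G of glucose has galactose share f = T/(T + G). With a small bolus over full glucose, f stays near zero, and a useful sugar can be missed. Fixing the total at S gives the remedy: T = fS and G = (1 − f)S.

Here the stocks already give f = 40/200, 80/200 and 160/200, or 20%, 40% and 80%. Such feeding has a mixed record across laboratories and needs checking in each clone, which her experiment has done. She can accept the negative result and move on.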